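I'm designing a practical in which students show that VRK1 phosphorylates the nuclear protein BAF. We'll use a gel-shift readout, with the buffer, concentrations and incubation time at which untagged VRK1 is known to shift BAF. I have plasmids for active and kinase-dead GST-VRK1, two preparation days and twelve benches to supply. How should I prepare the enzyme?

Your students would be crediting a protein with what its fusion does, and a fusion partner sometimes lends an ability. Fluorescent mCherry, for example, can make a protein fragment seem able to find its place in a bacterium unassisted, probably by pairing it up. Likewise, GST-VRK1 preparations can radiolabel histone H3 when the cleaved kinase doesn't, which is why a new substrate calls for tag removal and comparison with an established one.

To mislead in that way, though, the activity must be missing from the untagged enzyme. Yours is known to be present under the very conditions you'll use.

Take the usual route, then. Express both fusions in E. coli, capture them on glutathione resin, elute and exchange into storage buffer, leaving GST on. Have each bench run BAF with active enzyme, dead enzyme and no enzyme.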